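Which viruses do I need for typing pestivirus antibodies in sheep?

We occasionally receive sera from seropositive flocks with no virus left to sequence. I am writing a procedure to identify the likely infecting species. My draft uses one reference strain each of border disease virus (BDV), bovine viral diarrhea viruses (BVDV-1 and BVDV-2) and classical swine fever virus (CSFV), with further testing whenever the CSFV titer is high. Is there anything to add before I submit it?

Put both CSFV genotypes 1 and 2 in the initial run. Your follow-up rule may never fire with only a genotype 1 reference, because sheep exposed to a CSFV-related ovine pestivirus can react weakly to it, moderately to BDV and strongly to genotype 2. You would file them under BDV.

Pair Alfort/187, for example, with the genotype 2 strains Diepholz and Catalonia01. Retain both BVDVs, use two BDVs with one of local origin, and obtain the ovine virus if possible.

Run all dilution series side by side until neutralization ends. Score each species by its best titer for that serum, without averaging. Accept the closest match when it leads the next species at least fourfold, consistently across animals. A probable BDV call must therefore beat genotype 2 too.

When genotype 2 leads BDV and BVDV by that margin, suspect the ovine relative and contact your veterinary authority to rule out CSFV. The pattern has had little validation, so check it by sequencing whenever later lambing material yields RNA.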